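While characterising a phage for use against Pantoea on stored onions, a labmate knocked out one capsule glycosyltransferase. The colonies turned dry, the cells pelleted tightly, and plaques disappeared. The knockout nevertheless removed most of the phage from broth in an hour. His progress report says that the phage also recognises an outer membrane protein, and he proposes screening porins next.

The porin screen is premature. Dry, resistant knockouts can retain large polysaccharide and adsorb most phage, although others with identical colonies barely bind. He should compare the parent and at least two different capsule knockouts, measuring adsorption at 10 and 60 minutes at equal densities and stopping the parent before progeny appear. He should also examine polysaccharide from equal cell numbers on an alcian blue gel. Binding confined to knockouts with large polymer would make that material the leading suspect. Findings differ between laboratories, so he must test this in Pantoea itself.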